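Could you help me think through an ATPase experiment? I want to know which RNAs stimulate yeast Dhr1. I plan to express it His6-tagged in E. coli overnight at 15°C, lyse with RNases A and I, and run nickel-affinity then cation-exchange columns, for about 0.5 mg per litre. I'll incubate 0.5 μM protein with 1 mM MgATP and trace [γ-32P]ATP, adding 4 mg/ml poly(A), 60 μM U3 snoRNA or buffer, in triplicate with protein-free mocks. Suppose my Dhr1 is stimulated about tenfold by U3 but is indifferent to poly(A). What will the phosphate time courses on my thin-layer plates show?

Let's follow Dhr1 from the lysate. The RNases strip away bacterial RNA, so it should reach our tube largely unloaded and able to respond. There it meets roughly 12 mM poly(A) or 20 mM full-length U3, counted as nucleotides, so neither RNA is scarce.

Could a bacterial ATPase travel with it and supply the signal? At 1% of the preparation, we would have roughly 5 nM contaminant, which must turn over about a hundred times faster than Dhr1 to match it. That could lift a weak baseline, but obscuring the U3 response requires a much larger activity surviving both columns. This is possible but unlikely, and an ATPase-dead Dhr1 purified identically would confirm the attribution.

Will Dhr1 still be meeting intact U3 later in the incubation? RNase A is basic and could follow it through cation exchange, but it is untagged, so the nickel washes should remove nearly all of it. Occasional nicks in 60 μM U3 would leave plenty for 0.5 μM enzyme. We would need extensive digestion to erase stimulation, and a gel of the final reaction would reveal that.

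We should therefore see phosphate accumulate about ten times faster with U3, while poly(A) and buffer give similar shallow slopes and the mocks stay near their starting background. For illustration, one turnover per minute releases 0.05% of the label per minute, and tenfold stimulation makes that 0.5%. We should compare mock-subtracted slopes below roughly 10–20% conversion, before ADP accumulation and ATP depletion bend the U3 curve.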